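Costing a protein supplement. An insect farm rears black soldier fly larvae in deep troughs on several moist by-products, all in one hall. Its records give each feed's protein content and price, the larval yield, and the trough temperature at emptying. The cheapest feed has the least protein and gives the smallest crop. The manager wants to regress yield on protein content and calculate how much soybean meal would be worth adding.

That calculation assumes protein caused the shortfall. However, damp feeds generate heat on different timetables, and troughs that match at emptying may earlier have stood 20 °C apart. Soybean meal might therefore be bought to treat overheating.

Before estimating the slope, follow a batch with daily core readings in every trough, starting at filling. Compare whole curves between feeds. If only the cheap feed runs hot, regression cannot reliably disentangle heat from protein. Repeat with cooling that equalises the curves, and base supplement trials on whatever shortfall remains.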